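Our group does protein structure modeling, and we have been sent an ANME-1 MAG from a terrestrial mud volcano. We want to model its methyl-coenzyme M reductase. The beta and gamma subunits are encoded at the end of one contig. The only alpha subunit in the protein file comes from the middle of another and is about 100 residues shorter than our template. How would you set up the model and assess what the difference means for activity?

Begin by establishing which alpha subunit belongs with that operon. Yours may be a separate truncated copy, as seen in a few ANME-1 MAGs. The full-length partner can be missing from the protein file because its contig ends partway through the gene.

Ask for the nucleotide assembly. Translate the stretch from mcrG to the contig edge in every frame on both strands and compare it with complete ANME-1 McrA, switching to DNA alignment if little remains. Also look on either side of the short gene for XerC/XerD-type integrases.

If those integrases are present and you find a remnant covering some of the same reference positions, there are probably two loci. Have your collaborators check junction reads, the assembly graph and both contigs' depth and affiliation. Then recover the whole operon gene by long reads or by PCR and sequencing, and model that. Do not patch the remnant with the short copy, which could create a chimera.

An unsearchable tail leaves the question open. The short copy's function is unknown, and its presence does not demonstrate impaired methane oxidation.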